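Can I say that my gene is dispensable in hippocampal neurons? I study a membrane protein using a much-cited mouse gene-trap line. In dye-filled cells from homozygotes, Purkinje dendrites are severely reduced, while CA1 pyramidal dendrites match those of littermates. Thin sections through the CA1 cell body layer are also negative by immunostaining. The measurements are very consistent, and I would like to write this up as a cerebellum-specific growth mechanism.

For now, you can say "no CA1 defect was detected with this allele." Traps generally preserve the coding exons, and splicing that skips the cassette can yield some working protein. That may be enough to protect a whole cell type even while a more demanding one collapses. Neither the citations nor your consistency rules this out.

The deciding experiment is to measure CA1 dendrites in a verified germline deletion.

1. Obtain a floxed allele that breaks the coding sequence early when recombined. Mate male carriers with Sox2-Cre females.
2. Genotype for the deletion, then backcross for around five generations, selecting against Cre, to get a uniform background.
3. Mate heterozygotes together. Expect a quarter of the pups to be null and a quarter wild type. If survival is normal, 40 pups give you roughly a 90% chance of six or more of each.
4. Show on a western that the protein is absent, using a validated antibody or epitope tag.
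5. Fill both cell types in nulls, wild types and trap mutants of equal age and background. Give heterozygotes their own group, since losing one copy can matter.
6. Look for correctly spliced RNA and full-length protein in the trap. The case for residual function sparing a cell type rests on limited, indirect evidence, and your trap may prove to be a true null. If it is validated against the deletion, keep using it.

Revisit the staining too. A slice through somata can miss protein in dendrites, and a single age can miss transient expression. Follow development with single-cell sequencing or a tagged allele, and image complete neurons.

Should CA1 turn out to be affected, you still won't know which cells provide the protein. For that, put the floxed allele over the deletion, since the trap might add effects of its own, and take deletion heterozygotes as controls. Remove the gene from candidate populations singly and jointly, because neighbors may compensate, and judge each against the full null.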